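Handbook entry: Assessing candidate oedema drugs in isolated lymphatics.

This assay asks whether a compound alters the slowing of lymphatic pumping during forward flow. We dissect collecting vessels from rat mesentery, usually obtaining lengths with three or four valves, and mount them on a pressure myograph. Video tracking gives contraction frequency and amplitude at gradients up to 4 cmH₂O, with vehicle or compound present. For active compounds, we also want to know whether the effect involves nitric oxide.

Most people would first mount the whole length in ordinary albumin saline. Such vessels rarely show flow inhibition even when healthy, so a compound that abolishes the response would appear inactive.

1. Trim to two valves whenever possible. This choice matters most, because shorter segments have less resistance and should receive more shear. Expect most controls to respond, with frequency roughly halving.

2. If the vessel must stay long, include 1 mM L-arginine in the 0.5% albumin saline throughout the tubing, pipettes and lumen. This nitric oxide precursor lets most long segments respond. Treat vehicle and drug groups alike, and label the results as enhanced.

3. Fit resistance-matched pipettes with tips around 100 µm outer diameter, since narrow tips restrict flow. Allow 45–60 minutes at 37°C and 3 cmH₂O for pumping to settle. Record under albumin-free superfusion.

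4. Hold inlet/outlet pressures at 3/3, 4/2 and 5/1 cmH₂O for two minutes apiece. These symmetrical steps increase flow while preserving mean pressure.

5. Restore 3/3 for up to ten minutes. Accept only vessels regaining at least 75% of baseline amplitude, so that deterioration is not scored as inhibition.

6. Reserve separate, unsupplemented two-valve vessels for mechanism. Run the steps before and after 20–30 minutes of 100 µM L-NAME in the bath. Added arginine often overcomes this dose, making a nitric oxide response look independent of it. Do not compensate with 1 mM L-NAME, which progressively weakens pumping.

7. If controls ignore flow, give 1–10 µM acetylcholine without L-NAME and look for about 30% slowing. Then try flow in a short segment. Success in both points to inadequate shear rather than injury.

The supporting evidence is thin, and the role of shear is inferred. Check vehicle responses on each rig before screening, and validate separately for mouse vessels or thoracic duct.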